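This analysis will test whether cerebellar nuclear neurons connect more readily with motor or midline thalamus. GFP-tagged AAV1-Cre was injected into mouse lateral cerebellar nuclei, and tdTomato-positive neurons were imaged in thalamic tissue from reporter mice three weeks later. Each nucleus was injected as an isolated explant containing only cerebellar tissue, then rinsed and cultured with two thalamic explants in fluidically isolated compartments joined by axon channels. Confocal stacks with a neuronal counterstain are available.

Calculate the labeled fraction of neurons in each thalamic explant, and compare motor with midline tissue in a paired analysis, treating each donor as a replicate.

In an intact brain, midline labeling would need more scrutiny. AAV1-Cre can escape a contained-looking cerebellar injection, probably along the superior cerebellar peduncle, and infect parabrachial neurons that label their own targets. These nuclei were isolated before injection, so no parabrachial neurons were present to infect. The comparison therefore proceeds as planned, with the usual control for virus carried in the medium.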